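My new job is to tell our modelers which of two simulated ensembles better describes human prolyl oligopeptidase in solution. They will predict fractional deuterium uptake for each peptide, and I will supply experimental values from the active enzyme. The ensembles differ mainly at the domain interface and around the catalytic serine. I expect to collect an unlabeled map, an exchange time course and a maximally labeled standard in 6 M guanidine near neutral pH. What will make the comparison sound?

I should prepare the standard both with an active-site inhibitor and with matched solvent, and check each against my unlabeled map. Scoring the ensembles needs absolute uptake, (mt − m0)/(mFD − m0), from the labeled, unlabeled and fully deuterated masses. In that guanidine solution, the enzyme loses some peptides containing proline and alanine. The extent is unknown, so one standard could leave me without mFD just where the models disagree.

I'll try KYP-2047 before the denaturant and assess the dose by recovery, since I can't assume how much will return. Both tubes get reductant, my samples' deuterium fraction and 3 hours at 25 °C, followed by the normal quench and analysis.

The solvent tube matters too. Labeling with a covalent inhibitor bound leaves the catalytic serine peptide undetected, and my inhibited standard might share that gap.

If the solvent tube is complete, I'll use it alone. Otherwise, it supplies the catalytic peptide, if present, and the inhibited tube supplies whatever it restores. For peptides in neither, I'll review inhibition and preparation, report them uncorrected and keep them out of the absolute scoring.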